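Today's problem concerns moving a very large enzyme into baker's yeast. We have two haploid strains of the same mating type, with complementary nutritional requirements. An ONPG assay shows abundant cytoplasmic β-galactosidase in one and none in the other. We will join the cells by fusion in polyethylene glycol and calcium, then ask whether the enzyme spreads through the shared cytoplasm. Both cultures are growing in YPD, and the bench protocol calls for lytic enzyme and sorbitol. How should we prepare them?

Ask first how the protein is going to travel. When purified β-galactosidase is carried by the peptide Xfect, its size is a poor reason to digest the wall. Intact yeast take it up about as well as spheroplasts, and effort is better spent on buffer and growth phase. Here the enzyme travels by cell fusion. Two plasma membranes must touch, and the walls hold them apart, so we make spheroplasts in the ordinary way.

First, harvest both strains during exponential growth. Label them with distinguishable cytoplasmic markers if they do not already carry them, so that you can recognize fused cells.

Second, wash them into buffer near pH 7.5 containing about 1 M sorbitol. This osmotic support deserves your closest attention, because a single wash in water after digestion can burst the preparation.

Third, add Zymolyase at the supplier's recommended dose and incubate at 30°C with gentle mixing. Every ten minutes or so, dilute one small sample into water and another into sorbitol. Stop when the water sample loses most of its turbidity while the sorbitol sample stays cloudy. Digesting much longer reduces recovery.

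Fourth, collect the cells at low speed and wash them gently in sorbitol. Do not vortex them.

Fifth, mix equal numbers of the two strains, pellet them, and suspend them in the polyethylene glycol and calcium solution for the time your protocol specifies. Keep an otherwise identical mixture without polyethylene glycol.

Sixth, return the cells to osmotically supported medium. Fix a portion and stain for β-galactosidase, looking at its distribution in cells that carry both parental markers. Staining the protein itself avoids confusing a diffusing reaction product with movement of the enzyme.

Finally, embed another portion in selective regeneration agar containing sorbitol, and plate each parent separately as a control. Growth that depends on both parents and on the fusion treatment supports the conclusion that viable cells have fused.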